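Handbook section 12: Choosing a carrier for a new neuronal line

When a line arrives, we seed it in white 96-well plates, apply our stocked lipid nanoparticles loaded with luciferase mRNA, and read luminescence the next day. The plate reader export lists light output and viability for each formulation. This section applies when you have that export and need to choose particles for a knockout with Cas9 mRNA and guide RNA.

1. Retain every tolerated formulation that delivers, including weaker ones. Luciferase reports on a single transcript, whereas editing needs a longer transcript and a guide in one cell. A severalfold reporter lead can turn into an editing deficit.
2. Prepare small batches with Cas9 mRNA and one chemically modified guide at a 1:1 mass ratio. Sharing the guide isolates the carrier's effect.
3. Apply 125 ng total RNA per 20,000 cells in 100 µL, plus a lower dose, to at least three wells each. The lower dose reveals gaps that saturation conceals.
4. Sequence around day 14, because neuronal indels build slowly.
5. Rank by ratios of mean indel fractions at matched dose and time, and weigh viability. Leave luminescence out of this ranking. Evidence on how often reporters mislead is sparse, and no conversion factor is available.
6. Repeat with new particles and a new differentiation before stocking up. If batch variation covers the difference, choose on toxicity and cost.
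7. Reassess whenever the payload changes, since the order may change with it.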